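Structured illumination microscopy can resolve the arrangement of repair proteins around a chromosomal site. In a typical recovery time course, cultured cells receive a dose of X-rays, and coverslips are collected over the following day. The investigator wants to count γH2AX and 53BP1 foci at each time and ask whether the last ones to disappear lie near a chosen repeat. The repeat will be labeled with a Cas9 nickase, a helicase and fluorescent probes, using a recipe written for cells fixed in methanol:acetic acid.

The decisive choice is when the specimen first meets acid. Methanol:acetic acid extracts histones, so using it at collection removes most of the γH2AX signal. Late samples with little remaining damage could appear fully repaired, while faint surviving 53BP1 foci suggest that nothing went wrong. Staining that is already complete withstands the acid, so prepare every time point as follows.

1. Immerse the coverslip in prechilled 100% methanol for 5 minutes at −20°C, and rinse in PBS.
2. Block with 1% BSA and incubate with primary antibodies overnight at 4°C.
3. Apply fluorescent secondaries, such as Alexa Fluor 488 and 555 conjugates, for one hour at room temperature. This step must also precede the acid.
4. Refix for 20 minutes at −20°C in fresh, cold 1:1 methanol:acetic acid, followed by three PBS washes. No formaldehyde is needed, and it would probably obstruct Cas9.
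5. Carry out nickase binding, helicase unwinding and hybridization at 37°C.

Focus numbers carry over better than image quality. Signal-to-background may be unchanged or fall by up to about two-thirds, which matters for reconstruction, and measured overlap between the proteins can decrease. Choose acquisition settings and thresholds on fully processed specimens, and never compare time points prepared by different protocols. Begin with about 50 cells per condition per replicate, adjusting for the variance you find.

Support for this procedure is narrow, particularly for counts after FISH, and laboratories have had mixed outcomes. Validate each antibody across a dose series using methanol only, acid before antibodies and acid after antibodies. The third preparation should match the first, with low doses providing the most sensitive test. Include H2B, which should follow the DNA stain; a diffuse peripheral pattern suggests extraction. Count again after FISH. Primary cells, tissues and heat denaturation remain untested, and loosely bound proteins may be lost in the initial methanol.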